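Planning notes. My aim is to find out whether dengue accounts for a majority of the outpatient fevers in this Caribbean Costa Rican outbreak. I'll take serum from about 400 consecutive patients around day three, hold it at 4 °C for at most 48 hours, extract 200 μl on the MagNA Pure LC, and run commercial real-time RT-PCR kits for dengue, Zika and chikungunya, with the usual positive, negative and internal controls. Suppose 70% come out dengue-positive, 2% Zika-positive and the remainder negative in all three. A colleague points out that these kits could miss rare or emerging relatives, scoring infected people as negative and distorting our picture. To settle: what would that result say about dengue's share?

Let's start with the count. We have about 280 dengue positives among 400 patients, with a 95% interval of roughly 65 to 74%. To lose the majority, about 80 of those positives would have to be wrong.

Your colleague is right that the kits could miss another virus, and some of our 112 or so triple negatives might carry one. But those patients are already in the denominator and already counted as not having dengue. If every one had an unknown flavivirus, dengue would still be at 70%. A relative would have to amplify in the dengue assay to inflate that figure, and sequence-specific primers and probes make this implausible on the scale of 80 patients.

Next we can follow the sample. Clotting and separation leave virus in the serum, which is usually plentiful around day three. Two days at 4 °C causes little loss of RNA packaged in virions. The lysis buffer inactivates RNases, while the magnetic beads might lose a little RNA or carry over salt and ethanol, with any serious inhibition showing in the internal control. All these effects would cost us weak positives and make our estimate too low.

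The handling error that could push it upward is carryover from high-titre sera during extraction or plate setup. It would have to create more than a quarter of our positives while leaving the negative controls clean, which is very unlikely if those controls go through extraction too.

So we would conclude that dengue accounts for a clear majority of the outpatient fevers sampled, about 70% and possibly a little more. We should report the remaining 28% as having none of the three viruses detected. Broader testing could explain those cases, but we don't need it to settle dengue's majority.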